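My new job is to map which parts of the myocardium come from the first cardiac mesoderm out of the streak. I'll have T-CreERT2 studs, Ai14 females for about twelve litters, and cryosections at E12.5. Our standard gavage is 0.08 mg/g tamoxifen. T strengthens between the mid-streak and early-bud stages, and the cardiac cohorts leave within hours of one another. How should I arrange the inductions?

The gene that does the marking changes strength during the very period I want to divide up. Wherever that happens, the amount of mark can reflect how readily cells respond as much as when they were present. A lingering trigger may register better in sensitive latecomers than in the cells it was aimed at.

Here a gavage acts within two hours and keeps acting for a day or more. If I dose at E6 plus 8 hours, I should expect roughly a third of the ventricle to be red, against nearly nine tenths of the atria and outflow tract, probably because their progenitors make more Cre. Calling the reddest region the earliest would reverse the true order. Dosing at E5, a day ahead of T, merely gives sparse label and isn't known to spare later cells.

Since coverage tracks driver level as well as drug timing, I'll rely on the start of the window: cells that have already lost the driver can't be labelled. I'll use two-hour matings as E0 and stage parallel litters by morphology. The others will be split among doses at E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours. For each chamber I'll divide red area by total myocardial area, comparing within hearts because embryos of one age differ in stage. The ventricles should be largely dark by the second time, and the atria and outflow tract should fade by the third. Whichever region loses label first goes on my map as the earliest to leave.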